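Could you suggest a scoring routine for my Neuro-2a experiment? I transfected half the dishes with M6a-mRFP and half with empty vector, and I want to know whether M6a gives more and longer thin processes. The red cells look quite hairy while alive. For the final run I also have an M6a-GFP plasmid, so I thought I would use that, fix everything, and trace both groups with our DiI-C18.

Keep the red fusion and trace its signal. DiI can fill M6a tubules incompletely, so it could selectively erase the processes you want to count. Replace empty vector with an mRFP-tagged surface protein that does not tubulate.

First compare red-channel counts and lengths before and after fixation in both groups. Fixative itself can remove or shorten protrusions, so image live, quickly and gently, if either declines.

If you want a common dye, NBD-C6-sphingomyelin reaches further toward the tips. After 30–60 minutes in 4% paraformaldehyde, use 5 µM in PBS for 1–3 hours at room temperature, then rinse gently without detergent.

The evidence for that choice is only qualitative, so trace each channel independently. Divide dye counts by tag counts, and dye lengths by tag lengths for matched tubules, especially long ones. Change labels if either ratio falls short of one by more than your retracing error.

Then count attached processes over 5 µm in roughly 30 cells per construct, keeping all lengths and recording fragments separately.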